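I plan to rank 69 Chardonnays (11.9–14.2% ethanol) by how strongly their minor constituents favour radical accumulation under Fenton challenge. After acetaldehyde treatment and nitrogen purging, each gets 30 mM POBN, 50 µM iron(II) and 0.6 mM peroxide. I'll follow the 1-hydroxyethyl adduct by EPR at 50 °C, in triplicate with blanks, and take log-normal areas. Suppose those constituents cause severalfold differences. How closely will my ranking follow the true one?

The adduct comes from ethanol, so it is worth asking whether stronger wines will simply give larger signals. Your range corresponds to roughly 2.0–2.4 M ethanol, which in every wine far exceeds the POBN and the other solutes competing for the Fenton oxidant. Ethanol therefore captures most of that oxidant throughout, and adding a little more barely changes the yield. Even if the signal were directly proportional to ethanol, the two extremes would differ by only about 20%, against severalfold differences from the minor constituents.

With iron, peroxide, trap and temperature fixed, and bisulfite bound by acetaldehyde, the fitted areas will mainly reflect how each wine's constituents sustain iron cycling and compete for the 1-hydroxyethyl radical. That is the property you want to rank.

Your ranking should therefore follow the true one closely. Among 69 wines, some near neighbours will swap places where their differences are comparable to the triplicate scatter, but the overall order and the separation of high, middle and low accumulators should be reliable.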